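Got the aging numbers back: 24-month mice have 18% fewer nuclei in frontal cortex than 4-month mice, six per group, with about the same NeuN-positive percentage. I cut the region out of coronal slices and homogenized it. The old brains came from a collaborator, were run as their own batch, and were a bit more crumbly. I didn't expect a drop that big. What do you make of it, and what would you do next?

I wouldn't call it aging yet. Normal mice lose few cortical neurons with age, and age is completely confounded with source and batch here. Crumbly tissue with an unchanged NeuN fraction suggests indiscriminate loss, probably from different fixation or storage. Slicing and dissecting can also lose nuclei unnoticed, and crumbly brains may lose more.

1. Get the collaborator's fixation, storage and strain details, and inspect the suspensions. Broken nuclei call for further fixation of remaining tissue and gentler grinding, while clumps need longer dissociation.
2. Compare dissected weights. Lighter pieces with normal nuclei per milligram suggest lost fragments or different boundaries, though shrinkage also affects weight.
3. Recount both groups together, blinded, then run another region side by side. A similar drop there favors an artifact.
4. Repeat with both ages from one colony, fixed identically and processed in mixed batches. In a few per age, check recovery against the opposite side, dissected unsliced to matching boundaries.

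If the drop survives, confirm it with stereology on sections.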